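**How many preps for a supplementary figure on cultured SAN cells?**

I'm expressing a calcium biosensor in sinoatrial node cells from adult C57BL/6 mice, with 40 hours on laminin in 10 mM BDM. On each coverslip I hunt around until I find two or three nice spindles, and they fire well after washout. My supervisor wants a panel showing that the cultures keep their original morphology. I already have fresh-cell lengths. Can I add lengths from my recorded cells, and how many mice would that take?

**Best answer**

Having to hunt for two or three spindles is the giveaway. BDM leaves a few fresh-looking cells while the population shortens and rounds up, much as it would with nothing added. Expect a representative panel to show a decline at 40 hours.

If you need the cultures preserved, move to 20 µM (S)-nitro-blebbistatin from plating onward, washing it out before recording. It maintains length and spindle fraction. Standard blebbistatin around 6.5 µM maintains length too, but you lose some spindles and gain background fluorescence.

Not every lab sees the same thing, and the evidence is modest, so test this yourself. Split about three preps among those drugs, BDM and no supplement. Take random wide fields at 0 and 40 hours and score 100 × elongated cells / all cells, counting the balled-up ones. Add cells per field and midline lengths, saying whether round cells were measured. Choose your final mouse number to detect the BDM drop, given the variability you find.

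If you only ever need a few cells to patch, BDM may do.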